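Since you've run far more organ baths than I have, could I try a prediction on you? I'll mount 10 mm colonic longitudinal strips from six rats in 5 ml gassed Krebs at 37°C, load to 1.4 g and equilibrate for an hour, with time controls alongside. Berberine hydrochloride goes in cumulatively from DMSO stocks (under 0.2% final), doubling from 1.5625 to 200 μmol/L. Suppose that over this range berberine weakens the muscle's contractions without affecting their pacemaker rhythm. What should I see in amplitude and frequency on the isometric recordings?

On your premise, you should see smaller contractions arriving at the same rate. The pacemaker network sets the timing, while the muscle determines how much force each beat produces, so one can change without the other.

The thing I'd pause over is the DMSO, because it accumulates along with the berberine, and a solvent effect could pass for a concentration response. To spoil the prediction, it would need to relax the strips appreciably or shift their rhythm at the level you reach. But you stay under 0.2%, which is less than 10 μl in the whole 5 ml bath, and the earlier steps contain less still. Appreciable smooth muscle effects generally need something nearer 1% or above. Any small effect at your final addition is unlikely to alter the pattern, so I'd let that go. Your time controls will account for ordinary rundown.

So expect amplitude to fall progressively over the eight concentrations, probably with little change at the lowest and with the greatest reduction at 200 μmol/L. Expressed as a percentage of each strip's own baseline, it should give a descending curve against log concentration, dropping below the time controls. Frequency should stay near 100% of baseline for as long as the contractions are large enough to count. On the trace, the peaks will get shorter while their spacing stays the same.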